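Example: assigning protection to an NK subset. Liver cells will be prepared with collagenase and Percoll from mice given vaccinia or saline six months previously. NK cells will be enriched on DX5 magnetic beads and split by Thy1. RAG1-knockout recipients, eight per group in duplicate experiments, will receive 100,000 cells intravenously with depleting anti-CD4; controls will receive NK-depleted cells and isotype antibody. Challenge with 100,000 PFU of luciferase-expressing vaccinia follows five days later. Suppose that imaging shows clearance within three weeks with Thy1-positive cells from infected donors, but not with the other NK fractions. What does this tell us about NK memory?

The step that could mislead you is the cell separation. DX5 recognises CD49b, which some activated and memory CD8 T cells also carry, and the liver of a vaccinia-immune mouse will contain such cells. Because T cells express abundant Thy1, your split concentrates them in precisely the fraction that protects. Anti-CD4 leaves them intact.

Would there be enough? Even 1% contamination transfers 1,000 T cells, including roughly tens to hundreds of vaccinia-specific memory cells, and bead enrichment could easily leave more. In an empty RAG1-knockout host, followed by viral challenge, these can expand enormously within three weeks.

Your controls would not expose this. Saline donors lack vaccinia memory T cells, and the Thy1-negative fraction lacks T cells almost entirely. The NK-depleted arm cannot show what is in the protective fraction, whichever way it turns out.

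The result would show transferable protection in the DX5-positive, Thy1-positive fraction, but it would not establish NK memory, since memory CD8 T cells could readily explain it. Sort NK1.1-positive cells that lack CD3 and both types of T cell receptor, add anti-CD8β depletion, and check recipient tissues for T cells after clearance. Protection that survives those steps and disappears with NK depletion would support memory-like NK cells.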